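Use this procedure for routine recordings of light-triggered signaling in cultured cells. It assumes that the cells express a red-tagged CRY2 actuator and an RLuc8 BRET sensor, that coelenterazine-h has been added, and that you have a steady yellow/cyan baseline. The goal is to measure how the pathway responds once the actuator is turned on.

1. **Stimulate at 490 nm for 100 ms, blocking light near 440 nm.** Illumination close to CRY2's absorption peak can dim RLuc8/coelenterazine-h for up to about two minutes, inflating yellow/cyan and imitating a response.

2. **Start around 55 µW/cm² and use the lowest reliable dose.** Movement of the red tag to the membrane confirms that off-peak light has activated CRY2.

3. **Repeat the pulse on sensor-only cells with substrate.** These settings have not been widely tested, so confirm that the ratio holds steady without CRY2 before accepting any rise as signaling.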